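Read hastily, an NMR spectrum of the brain pigment neuromelanin suggests more aromatic material than it should. Little pigment dissolves, so loosely associated compounds stand out. A solvent blank misses them because they arrive with the pellet, but repeated extraction washes them away.

Likewise, when very few cells in an epithelial culture take up a reporter, loose cells above the sheet can account for them, though a flattened image places them within it. In both cases, a little adjacent material overwhelms a faint true signal.

**Exercise**

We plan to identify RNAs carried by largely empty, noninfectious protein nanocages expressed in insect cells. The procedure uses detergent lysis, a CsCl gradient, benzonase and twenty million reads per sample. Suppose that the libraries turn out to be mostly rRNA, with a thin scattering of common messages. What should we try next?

**Solution**

The procedure equates a fraction with the inside of a cage. Where interiors are sparsely filled, outside material can dominate such a total. The cages match the pigment and the sheet, while any cellular complexes in the band match the loose compounds and cells. Deeper sequencing could just lengthen a false cargo list.

Unlike the pigment's contaminants, this material cannot be assumed to wash out. In reovirus preparations, cellular RNA can endure organic extraction, CsCl and benzonase without a shell. Whether insect cells leave similar background needs testing.

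Next, process equal numbers of cage-free control cells identically, ideally in three preparations, and harvest the position where cages would band. Compare rRNA by RT-qPCR on equal volumes. Sequence both fractions, and pursue only RNAs significantly enriched over the control, with eightfold as a starting threshold.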